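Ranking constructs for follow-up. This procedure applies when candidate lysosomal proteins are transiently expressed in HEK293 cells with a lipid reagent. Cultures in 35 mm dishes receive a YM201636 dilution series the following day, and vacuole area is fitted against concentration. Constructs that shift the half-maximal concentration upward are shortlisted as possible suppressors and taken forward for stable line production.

1. Prepare the series in fresh medium untouched by transfection reagent, and warm at least 8 mL of complete medium per dish. Reagent can precipitate YM201636, and lost drug shifts a curve upward in concentration just as a suppressor would.
2. **Wash every dish at least three times before dosing.** Use 2 mL of drug-free complete medium each time, rocking and aspirating without drying the cells. A single exchange leaves residue, which could reorder the ranking.
3. Wash vehicle, empty-vector, mock and untransfected controls equally, so handling cannot explain a shift.
4. Dose, start timing, and examine for particles immediately and before imaging. Transfected vehicle dishes show the background debris.
5. Compare mock and untransfected curves. Merely finding vacuoles can miss partial loss, since they appear at low doses.
6. Withhold the ranking if particles appear or mock cells respond less, and repeat with additional washes. Three is a practical precaution drawn from bench observation, and the size of the loss is unknown.
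7. Rank against empty vector and confirm candidates with apilimod, because a true suppressor of PIKfyve inhibition should also blunt a second inhibitor.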